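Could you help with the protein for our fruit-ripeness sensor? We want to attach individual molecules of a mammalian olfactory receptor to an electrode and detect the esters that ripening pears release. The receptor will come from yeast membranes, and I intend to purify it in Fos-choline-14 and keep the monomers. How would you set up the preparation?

Check that your monomers bind ester before building anything. In Fos-choline-14 alone, Pichia-expressed melatonin receptor MT1 is monomeric but inactive, perhaps from lipid loss. Including 0.1% CHAPS preserves binding, while high CHAPS produces oligomers or aggregates.

Your receptor need not follow suit, but start by extracting in 0.25% Fos-choline-14 with 0.1% CHAPS and purifying in 0.1% of each. Include cholesteryl hemisuccinate throughout, at a tenth of the detergent weight. Alongside, run small preparations without CHAPS and with high CHAPS (1% for extraction, 0.5% afterward). Coat your electrodes with the preparation richest in ester-binding monomers.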